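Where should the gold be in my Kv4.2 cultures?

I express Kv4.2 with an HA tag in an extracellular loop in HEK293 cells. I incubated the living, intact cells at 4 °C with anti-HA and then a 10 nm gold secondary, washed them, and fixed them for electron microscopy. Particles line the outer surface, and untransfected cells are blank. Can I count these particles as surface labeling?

Best answer: Yes. The immunogen can mislead you about the labeled side in fixed tissue. The Kv4.2 antibody K57/1, although raised against an extracellular loop, specifically labels the cytoplasmic side in aldehyde-fixed rodent brain. However, your anti-HA and gold were applied to cold, living, intact cells and washed off before fixation. They could reach only the outside, which is where you see them. Count the outer particles along cleanly cross-sectioned plasma membrane, divide by membrane length, and subtract any background measured on untransfected cells, as usual.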